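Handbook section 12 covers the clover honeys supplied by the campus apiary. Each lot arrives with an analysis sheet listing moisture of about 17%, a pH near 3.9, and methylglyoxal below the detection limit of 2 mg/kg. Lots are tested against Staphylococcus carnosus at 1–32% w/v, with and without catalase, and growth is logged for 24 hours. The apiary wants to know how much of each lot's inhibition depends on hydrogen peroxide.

Catalase rescue can exaggerate peroxide activity in honeys rich in methylglyoxal (MGO), because the enzyme can also weaken MGO's effect. These lots have no detectable MGO, so use the ordinary comparison without matched MGO wells.

1. Confirm that catalase clears a peroxide spike in diluted honey, because incomplete removal would understate peroxide's role.
2. Include untreated, catalase-only and sugar-only wells, so that enzyme and osmotic effects are visible.
3. Find when each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to obtain the delay, D. Timing catches inhibition that final density misses.
4. Calculate the peroxide share as [D(honey) − D(honey + catalase)]/D(honey). Record wells that never cross as over 24 hours and omit them, because their delays are unknown.
5. If wells either grow promptly or not at all, compare minimum inhibitory concentrations instead. This is common with such honeys, and a rise with catalase indicates peroxide activity.
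6. Report surviving inhibition as non-peroxide, because this assay does not identify its source.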